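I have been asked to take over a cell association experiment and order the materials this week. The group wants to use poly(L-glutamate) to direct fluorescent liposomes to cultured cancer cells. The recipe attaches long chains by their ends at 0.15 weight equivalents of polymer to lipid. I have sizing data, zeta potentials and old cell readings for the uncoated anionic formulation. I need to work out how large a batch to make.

Those old readings exist because uncoated liposomes bind cells unaided. I therefore have something to lose, and I cannot treat them as a guaranteed minimum.

This recipe is near maximum grafting, where poly(L-glutamate) probably acts as a water-rich barrier. My starting guess is a relative association of r = 0.1, however similar the zeta potentials look. Dose scales as 1/r below saturation, so I'll order tenfold lipid plus pilot material.

Would I guess the same for any coating? No. This polymer adsorbed onto a poly(L-arginine) layer should give around ten times the uncoated association, and grafted hyaluronan can increase uptake in liver cancer cells with plenty of CD44. My tenfold guesses also rest on only one ovarian line.

I'll therefore test uncoated particles at the existing dose against grafted ones at 1, 3, 10 and 20 times it. After removing autofluorescence and adjusting for brightness, I get r from grafted over uncoated signal per dose in the linear range. I'll interpolate the working dose and check viability and wash background. If more lipid cannot recover the signal, I'll propose layering.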